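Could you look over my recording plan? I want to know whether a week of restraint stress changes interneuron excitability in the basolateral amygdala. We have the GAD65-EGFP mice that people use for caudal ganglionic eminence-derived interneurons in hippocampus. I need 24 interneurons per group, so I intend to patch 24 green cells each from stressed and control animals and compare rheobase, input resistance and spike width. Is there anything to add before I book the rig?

Put biocytin in every pipette and establish each cell's identity afterwards, because about a third of this line's green cells in the basolateral amygdala seem to be principal neurons. An uneven mix between your groups could pass for a stress effect.

Accept cells with sparsely spiny dendrites and VGAT-positive boutons as interneurons. Call them principal neurons if they have densely spiny, pyramidal-like dendrites and CaMKII staining. Do not filter by soma size or spike width, which would also discard CCK basket cells.

The evidence for that fraction is limited, so measure it before recording. Stain sections from several mice for CaMKII as well as interneuron markers, ideally backed by Slc17a7 and Gad1 in situ hybridization. If p is the CaMKII-positive share of green cells, you need at least 24/(1 − p) recordings per group. Book for 36 now, plus spares for failed fills.

Present interneurons, principal neurons and unresolved cells separately, and repeat the comparison with the unresolved ones included. If you recover almost no principal neurons, review how you chose and classified cells.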